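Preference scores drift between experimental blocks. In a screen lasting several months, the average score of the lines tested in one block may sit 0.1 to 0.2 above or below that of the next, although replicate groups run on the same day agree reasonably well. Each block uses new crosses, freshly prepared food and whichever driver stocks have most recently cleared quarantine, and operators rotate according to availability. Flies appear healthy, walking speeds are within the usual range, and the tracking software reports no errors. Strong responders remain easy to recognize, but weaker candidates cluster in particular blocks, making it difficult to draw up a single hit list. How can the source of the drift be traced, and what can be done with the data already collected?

The best bet is the food, particularly retinal dose or age if this is an optogenetic screen. Plot controls by block first: if they move with the test lines, the drift is technical.

- Food or rearing differences tend to change positive-control strength. Standardize the recipe, storage, larval density and fly age.
- Operator or rig differences are likelier if neutral controls shift too. Measure light and temperature, swap stimulus sides and standardize handling.
- Real differences between stocks are likely if controls stay flat, because related lines often clear quarantine together. Randomize lines across blocks.

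If the records don't settle it, test a neutral and a moderate responder on two food batches with two operators in one day.

For existing data, subtract each block's control mean, or fit a mixed model with block as a random effect. Without controls, use the block median, provided most lines are inactive and related lines weren't grouped. Rerunning three or four lines from every block together checks the correction, and is the fallback when block and stock origin are confounded.

Rank the adjusted scores, then confirm weak candidates from fresh crosses in two separate blocks, including near misses from blocks where the positive control was weak. Carry the same reference genotypes in every future block.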